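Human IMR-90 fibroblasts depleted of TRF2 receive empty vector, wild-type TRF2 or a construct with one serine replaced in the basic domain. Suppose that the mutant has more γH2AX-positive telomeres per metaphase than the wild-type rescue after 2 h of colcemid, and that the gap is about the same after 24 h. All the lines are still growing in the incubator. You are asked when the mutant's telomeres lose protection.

Telomeres ordinarily withstand about four hours of mitotic arrest, but that grace period depends on TRF2 itself.

**1. Does the unchanged gap establish an interphase defect?**

No. Inherited damage would produce it, but so would damage arising within the first two hours of arrest. One substitution can apparently bring deprotection that far forward, and subtracting the early count would then erase the mutant's whole mitotic effect.

**2. Which measurement separates these explanations?**

Count damaged telomeres in untreated interphase cells, using about 45 nuclei per line in each of three biological replicates. Calculate the mutant mean minus the wild-type rescue mean, keeping nuclei and spreads separate because they resolve foci differently. Verify that the vector line exceeds undepleted cells and that wild-type TRF2 corrects this.

**3. How would you interpret either outcome?**

Elevated nuclear counts would mean that at least some early metaphase foci may be inherited. Normal counts would indicate accelerated mitotic deprotection. That remains an inference from fixed samples, which you can check with G2-staged nuclei and briefer arrests.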